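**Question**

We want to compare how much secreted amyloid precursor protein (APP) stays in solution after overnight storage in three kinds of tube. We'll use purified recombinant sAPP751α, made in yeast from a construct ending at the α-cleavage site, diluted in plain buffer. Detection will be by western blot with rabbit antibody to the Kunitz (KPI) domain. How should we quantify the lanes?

**Best answer**

Identifying a protein by size and a shared domain is risky when its relatives are present, because their signal gets added to its own. With human cortex, anti-KPI can detect an extra band near 100 kDa, possibly immature APP or the related APLP2, and the main band may include uncleaved APP. Summing them exaggerates the secreted form.

That requires a mixture, and you are putting one purified protein in the tubes. Your construct cannot yield full-length APP, and yeast supplies no APP or APLP2 of its own.

Use ordinary densitometry. Load equal volumes beside a fresh dilution series of the same stock, box the whole sAPP signal including any glycosylation smear, and subtract background. Read each tube's recovery from that standard curve.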